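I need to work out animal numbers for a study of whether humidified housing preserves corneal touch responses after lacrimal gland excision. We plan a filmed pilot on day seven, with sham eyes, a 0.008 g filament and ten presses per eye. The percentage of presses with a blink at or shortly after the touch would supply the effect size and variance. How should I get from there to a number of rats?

Before calculating anything, I notice that this percentage stretches across two phases of the stimulus. A change confined to one phase gets watered down, or cancelled, by whatever happens in the other. Cell biologists meet this when a signalling excess present only just before division disappears in an extract of cells at all stages.

For me, the informative phase is pressure, and release is mixed in with it. Dilution alone would just cost animals, but these eyes can do worse. At one week they can blink less than sham under pressure and so often on release that they appear hypersensitive. The evidence is narrow, but I might power the study around a difference with the wrong sign.

So I'll score the pilot by phase first. Closures beginning between contact and lift-off count as pressure blinks, and new ones within a trial window of half a second afterwards count as release blinks. I'll calculate numbers from the between-rat variance of the pressure percentage and the smallest worthwhile improvement in it, keeping release-only and combined percentages as secondary outcomes.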